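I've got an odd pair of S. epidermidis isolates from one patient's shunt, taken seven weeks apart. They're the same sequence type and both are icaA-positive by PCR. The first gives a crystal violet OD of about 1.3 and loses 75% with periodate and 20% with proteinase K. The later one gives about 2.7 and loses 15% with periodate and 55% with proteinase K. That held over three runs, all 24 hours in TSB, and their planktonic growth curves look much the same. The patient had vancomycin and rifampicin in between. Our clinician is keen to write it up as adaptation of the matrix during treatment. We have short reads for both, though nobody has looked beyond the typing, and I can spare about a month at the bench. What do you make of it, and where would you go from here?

A shift from polysaccharide (PNAG) towards protein is plausible, but not yet shown. Periodate is nonspecific and can leave one PNAG-dependent biofilm intact while removing another, so your later isolate may depend on both PNAG and protein. This failure varies between labs and may not apply here, so check with dispersin B. The later isolate could also simply make more matrix, and an OD of 2.7 may be beyond your reader's linear range.

1. Compare the reads first. A handful of SNPs supports one lineage, whereas hundreds suggest a separate strain. Inspect icaADBC, icaR, aap, embp, agr, sarA, the sigB operon and rpoB. Search for IS256 insertions with ISMapper, since they can disable ica while leaving the PCR positive, and SNP calling misses them.
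2. Repeat the detachment three times with dispersin B, which is specific for PNAG (40 µg/ml, two hours, 37 °C), proteinase K, both sequentially, and DNase I, keeping periodate alongside. Dilute the eluted stain, and include younger biofilms of matched biomass.
3. Measure PNAG by immunodot blot, or use fluorescent wheat germ agglutinin as a less specific fallback.
4. Test several colonies from each original culture, if available, and measure both antibiotics' MICs.

Loss of PNAG and dispersin B sensitivity, especially with an ica lesion, would make a convincing switch. If PNAG persists and dispersin B detaches the later biofilm, periodate missed it and you have a thicker, mixed matrix. A positive blot without detachment leaves PNAG's structural role unproven. In any case, I would write it up as a change during treatment, because two isolates cannot show that antibiotics caused it or exclude both variants being there from the start.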